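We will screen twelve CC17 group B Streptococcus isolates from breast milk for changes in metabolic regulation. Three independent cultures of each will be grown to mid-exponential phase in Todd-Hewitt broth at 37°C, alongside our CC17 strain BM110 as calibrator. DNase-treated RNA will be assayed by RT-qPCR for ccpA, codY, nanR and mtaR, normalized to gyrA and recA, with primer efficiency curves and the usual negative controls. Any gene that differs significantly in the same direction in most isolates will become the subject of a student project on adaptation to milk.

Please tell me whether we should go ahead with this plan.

The measurement itself looks sound. DNase treatment and negative controls address carried-over DNA, efficiency curves cover unequal amplification, and primer mismatches are unlikely within so narrow a lineage. Growth phase affects metabolic transcripts, but mid-exponential harvests and two reference genes should keep that manageable.

My main concern is what happens to the BM110 value, which becomes the denominator of all twelve comparisons. If that strain expresses codY at half the usual CC17 level, through its own ancestry or laboratory passage, twelve perfectly ordinary isolates will all appear twofold elevated. A shift in the same direction in most isolates is exactly what an unusual calibrator produces, and it is also your rule for choosing the project. Triplicate cultures would only make that difference more convincing. I cannot say whether BM110 is unusual for these genes, but neither could this experiment.

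The isolates' route to the tube matters too. Bacteria recovered from milk may have arrived recently from an infant's mouth, and any temporary response to milk will fade during growth in Todd-Hewitt broth. Broth remains a reasonable place to look for inherited differences, so I would not replace it, but those differences need to be associated with the source before they suggest adaptation. A negative result would also be limited, because CcpA and CodY are controlled largely through their activity, which can change while their transcripts stay level.

I would go ahead only after adding about six independent, low-passage CC17 isolates from other sources, ideally vaginal carriage in the same region and period, grown and assayed in the same batches. BM110 can remain the calibrator, but a gene should earn a student project by differing between the milk and non-milk groups, with each isolate counted as one replicate. If both groups differ from BM110 alike, the finding is probably about BM110.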